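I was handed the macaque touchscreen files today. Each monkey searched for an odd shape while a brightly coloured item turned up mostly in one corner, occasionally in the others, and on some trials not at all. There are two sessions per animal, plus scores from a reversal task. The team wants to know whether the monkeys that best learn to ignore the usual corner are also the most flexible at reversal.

My first instinct is to correlate reversal, Y, with S, the rare-corner minus frequent-corner correct response time. But a monkey that is barely distracted has little to suppress, so I could end up ranking distractibility. I need the no-distractor trials after all. They give me capture, C, as rare-corner minus no-distractor time.

I'll use separate rare-corner trials for S and C so that they don't share noise, then report the raw correlation beside (rSY − rSC × rCY)/√[(1 − rSC²)(1 − rCY²)], both with intervals. Noise in C will leave some confounding, so a joint hierarchical model would be better still.

A couple of extreme animals could also make S look dependable. I'll average thousands of random within-condition split-half correlations and correct with 2r/(1+r). Then I'll flag odd-versus-even scores whose squared minimum covariance determinant distance exceeds 13.8, and report reliability and correlations with and without those animals. The evidence behind this is mostly human, so I must check ours.

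I'll credit learning only if the link survives both checks. With reliability near zero, a null tells me nothing.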